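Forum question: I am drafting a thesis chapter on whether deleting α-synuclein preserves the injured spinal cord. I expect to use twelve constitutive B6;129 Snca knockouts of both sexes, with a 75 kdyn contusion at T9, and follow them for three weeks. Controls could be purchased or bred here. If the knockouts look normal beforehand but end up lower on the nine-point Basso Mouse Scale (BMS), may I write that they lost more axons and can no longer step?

Best answer: Neither conclusion follows. After this injury, this line scores about two points below controls, yet retains more axons just above the lesion centre. The deficit appears by day 7, affects both sexes and lasts at least about three weeks. Normal baselines give no warning.

1. Breed wild-type littermates, because purchased controls could differ in genetic background.
2. Score both genotypes blind and drug-free on days 7 and 14. If there is no gap, stay with ordinary BMS.
3. If there is a gap, follow each day's scoring with the dopamine D1/D5 agonist SKF-81297, at 1 mg/kg intraperitoneally, in both genotypes.
4. Rescore blind 15 minutes later, noting who steps on the soles (BMS of at least 4).
5. Measure movement time with and without drug to check for general stimulation.
6. Count axons at matched distances from the lesion centre, and plot recovery from drug-free scores only.

Follow-up: How much can I trust that injection, and what if nothing happens?

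Reply: Trust it as a short-lived demonstration of capacity in this line. It brings knockouts to roughly control level on day 7. On day 14 it adds only about a point, though that gets non-steppers stepping. Control scores and movement time do not change. It does not prove that the knockouts lack dopamine, because controls start higher and the drug might help any poor walker.

To sort that out, the first thing I would try is adding equally low-scoring wild types and randomizing both genotypes to drug or vehicle. Equal gains with vehicle suggest retesting, and equal drug benefit across genotypes means general facilitation. A larger knockout benefit calls for measuring lumbar dopamine release before naming a cause.

If neither genotype gains, check the dose and the lesions. Then leave the cause open and write the chapter from your axon counts and unaided walking.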